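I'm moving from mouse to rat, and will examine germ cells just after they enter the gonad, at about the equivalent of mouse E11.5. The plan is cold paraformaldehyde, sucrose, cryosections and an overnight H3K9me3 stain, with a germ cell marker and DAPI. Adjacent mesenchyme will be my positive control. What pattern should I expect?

Your control and your subject are different cell types. Processing can leave a target detectable in one and hard to detect in another, so a good control can sit beside a false negative.

You may therefore see spotted mesenchyme around dark germ cells, and overestimate how much mark they have shed. In rat, this is only a suspicion.

It comes from E11.5 mouse germ cells, where routine fixation can make retained H3K9me3 look absent while somatic staining stays normal. The reason is unsettled, but extra fixation preserves the signal, so try that ahead of antigen retrieval. Before blocking, post-fix some slides in 4% paraformaldehyde for 30 minutes at 37 °C, and process the others as planned. If rat behaves like mouse, germ cell foci should be clearer on the post-fixed set. Confirm any remaining difference in nuclear spreads from fresh gonads before you believe it.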